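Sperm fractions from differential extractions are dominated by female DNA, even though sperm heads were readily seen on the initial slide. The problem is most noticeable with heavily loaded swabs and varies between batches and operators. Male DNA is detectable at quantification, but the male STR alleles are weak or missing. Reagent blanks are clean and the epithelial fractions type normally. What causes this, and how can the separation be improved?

The likeliest cause is carryover from incomplete epithelial lysis and inconsistent pellet washing, leaving female DNA to swamp the PCR.

Use less swab, digest with proteinase K without DTT at 56°C for one to two hours, and repeat with fresh reagents for heavy samples. Wash three to five times with 500 to 1,000 µL, resuspending fully and spinning for five minutes at about 15,000 g. Have everyone leave the same 30 to 50 µL, since chasing the last drop loses sperm.

Check a slide before adding DTT. Remaining epithelial cells call for another digest, while clean sperm with a poor male-to-total DNA ratio need more washing. Scarce sperm suggest pellet loss or poor elution, so re-extract the retained swab.

For existing extracts, Y-STRs are your best fallback.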